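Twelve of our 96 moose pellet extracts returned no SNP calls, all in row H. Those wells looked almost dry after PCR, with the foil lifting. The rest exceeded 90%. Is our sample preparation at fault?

Your preparation is very unlikely to be at fault. Dry wells under lifting foil point to evaporation during PCR, and the other 84 samples worked well.

- Rerun the twelve from the existing extracts in central wells, with two successful extracts and a blank. Only if they fail again should you check host DNA by qPCR and re-extract.
- Poor sealing is the likeliest cause, so wipe the rim dry and press every edge firmly, or heat seal.
- Check for a warped plate or uneven lid pressure. Cycle a sealed plate of water first, and if row H still loses volume, use strip caps or another cycler.

Spin the old plate before opening it, and check row G for unusual heterozygosity in case the loose foil allowed contamination.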